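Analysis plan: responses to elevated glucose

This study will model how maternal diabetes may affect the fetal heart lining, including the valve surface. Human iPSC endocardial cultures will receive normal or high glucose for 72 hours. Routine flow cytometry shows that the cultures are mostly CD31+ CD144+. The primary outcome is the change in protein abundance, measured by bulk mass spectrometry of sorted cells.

The primary analysis will use live CD144+ LEPR+ CLDN5− singlets, reported as endocardial-enriched. CD31 and CD144 alone also admit vascular cells, whose proteins would confound the glucose response. That CLDN5+ vascular fraction will be counted per batch and analysed separately. NPR3 will not be used for selection, since it captures chamber endocardium while omitting valve endothelium. Antibodies will target extracellular epitopes, with unfixed vascular cells as the CLDN5 positive control. Because evidence for this sort is limited, a qPCR pilot must first confirm ART4 enrichment and PREX2 depletion under both conditions.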